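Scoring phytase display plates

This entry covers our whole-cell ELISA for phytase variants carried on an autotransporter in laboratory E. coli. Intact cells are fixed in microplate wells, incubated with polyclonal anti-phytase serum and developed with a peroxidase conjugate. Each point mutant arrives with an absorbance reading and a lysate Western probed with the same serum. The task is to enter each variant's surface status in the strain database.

1. Accept positive wells as displayed, provided the cells were intact, because antibody binding shows exposure.
2. Enter blank wells with normal bands as "not detected by this antibody". ELISA needs epitopes accessible on folded, fixed protein. One substitution can apparently hide them from an entire serum without affecting export or the denaturing blot. How often this happens is unknown, so check every such variant.
3. Digest unfixed cells with proteinase K, starting at 20 µg/mL, 10^9 cells/mL and 37°C. Time it to remove wild-type passenger but preserve a protease-sensitive periplasmic marker. Stop and blot beside undigested cells. Band loss reveals exposure without relying on folded epitopes.
4. Repeat the ELISA against a triple FLAG tag inserted far from the mutation, for a second independent reading. Verify unchanged expression and include untagged and export-defective controls in the same host.
5. Enter "exported" when exposure is shown, preferably twice, and "unresolved" for conflicts.
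6. Reserve "export-defective" for expressed variants with no shaving, tag signal or release. Confirm digestion after permeabilization, because some folds resist protease.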